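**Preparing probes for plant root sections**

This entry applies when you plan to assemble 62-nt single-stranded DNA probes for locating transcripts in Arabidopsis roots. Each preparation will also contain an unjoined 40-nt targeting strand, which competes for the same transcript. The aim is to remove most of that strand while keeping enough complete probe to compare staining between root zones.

1. Use SPRI beads with isopropanol at a final 7.5% PEG. The standard bead protocol cannot resolve these lengths, whereas isopropanol brings down longer strands before shorter ones.
2. Aim between the strands' half-recovery concentrations, because this choice governs the separation. The values are about 39% for 58 nt and 48% for 37 nt, making 41% a sensible starting estimate.
3. Measure volumes carefully, since small errors change capture. For 41%, add 87 µl of beads in 20% PEG and 95 µl of pure isopropanol to 50 µl of sample. Bind, collect on a magnet, wash and elute.
4. First process each strand alone at 38%, 41% and 44%, keeping PEG constant. Exact recoveries with our beads and buffer need checking, so compare eluate with input by fluorometry.
5. Increase the isopropanol if complete probe is lost, and reduce it if targeting strand persists. Gains in yield cost purity.
6. Use PAGE if staining requires almost total removal. Otherwise, purify the batch on beads at the setting that gives acceptable carryover.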